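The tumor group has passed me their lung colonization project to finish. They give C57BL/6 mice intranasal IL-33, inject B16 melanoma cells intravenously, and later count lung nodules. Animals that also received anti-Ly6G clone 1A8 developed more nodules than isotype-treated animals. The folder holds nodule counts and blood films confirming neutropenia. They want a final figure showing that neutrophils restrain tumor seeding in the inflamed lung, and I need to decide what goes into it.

IL-33 produces heavy lung eosinophilia, and that changes what I can infer. Eosinophils in such tissue may have enough Ly6G to be cleared by 1A8. If they restrain these tumors, I could get the same extra nodules with neutrophils doing nothing. My first priority is therefore to learn whether lung eosinophils survived treatment.

I will collect fresh lungs around the time of seeding. In mice given IL-33 without 1A8, I will compare eosinophil Ly6G with a fluorescence-minus-one control to catch weak expression. Resting lungs will not do, and the evidence from other models is too limited to lend me a number.

My gates must ignore Ly6G. The dosing antibody occupies the epitope, and selecting negative eosinophils would throw away exactly the ones I am worried about. I will use CD11b-positive, Siglec-F-positive, CD11c-low events with high side scatter for eosinophils, then Ly6C and scatter to locate neutrophils among the other myeloid cells. Cytospins will verify both.

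I need absolute numbers, because removing neutrophils inflates everyone else's percentage. For eosinophils, neutrophils and CD4 T cells, I will work out percent loss as 100 × (1 − treated number / isotype number).

Stable eosinophils would support the group's claim. A fall could mean direct depletion or lost recruitment by neutrophils, which counts cannot separate. Either way, I would add anti-CCR3 with its own isotype, checking that neutrophils remain and eosinophil removal matches or exceeds that from 1A8.

If only 1A8 increases nodules, I can argue for neutrophils. If both do, their role stays unresolved, and I will propose 1A8 in an eosinophil-free strain. If neither does on repetition, neither population looks necessary at those depletion levels, and CD4 T cells and IL-13 come next.

Today's caption will read, "Anti-Ly6G increased lung colonization, implicating Ly6G-expressing cells, potentially both neutrophils and eosinophils."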